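A psychologist might assume that averaging two questions about an illusion improves sensitivity. Yet swapping a right rubber hand for a left one lowers felt ownership while leaving illusory touch high. The average weakens the effect, so more volunteers are needed. In general, adding unresponsive measures can make an easy distinction expensive.

**Worked case**

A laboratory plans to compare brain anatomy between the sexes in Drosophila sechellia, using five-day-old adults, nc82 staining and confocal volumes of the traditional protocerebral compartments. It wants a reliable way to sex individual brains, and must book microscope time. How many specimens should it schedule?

The number depends on what each measurement combines, since inert portions reduce the contrast. Here any enlarged patch corresponds to ownership, and the rest of its compartment to touch. A calculation based on whole compartments could demand many brains, yet no sample size would make overlapping individuals distinguishable.

In D. melanogaster, the male-enlarged arch, ring, lateral junction and pars intercerebralis region allow almost faultless sexing from raw stacks. They may do so in sechellia, so book a pilot first. Study perhaps ten known brains per sex, inspecting the dorsal arch, the ring around the mushroom body peduncle and their junction before any glomeruli. Then score fresh brains blind. About 60 correct calls without a miss would put the error rate below roughly 5%.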